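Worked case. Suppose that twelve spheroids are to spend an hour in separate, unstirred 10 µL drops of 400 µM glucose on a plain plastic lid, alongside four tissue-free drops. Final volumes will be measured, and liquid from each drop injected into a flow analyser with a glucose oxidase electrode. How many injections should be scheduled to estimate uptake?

Small, stagnant volumes call for thought when detection is indirect, since a reporting product that cannot escape inflates later readings. An oxidase electrode left in such a drop can load it with hydrogen peroxide, concealing the fall in glucose.

For that to occur, the enzyme must be in contact with the drop during incubation. These drops sit on bare plastic. They meet the oxidase only inside the analyser, where the stream removes peroxide from samples and standards alike.

Ordinary calibration therefore applies. Schedule sixteen sample injections, plus the usual standards. Multiply each concentration by its final drop volume, and subtract from the tissue-free mean to obtain uptake per hour.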